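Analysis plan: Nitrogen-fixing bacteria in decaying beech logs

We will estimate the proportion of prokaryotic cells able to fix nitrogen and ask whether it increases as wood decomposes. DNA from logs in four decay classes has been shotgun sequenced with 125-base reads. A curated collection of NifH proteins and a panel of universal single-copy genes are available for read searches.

We will count nifH, nifD and nifK separately and require agreement in abundance, best-hit lineages and decay trend before reporting prevalence. A lone marker, however well curated, can exceed its partners about tenfold and reverse a trend. Whether nifH does so here is unknown until we compare them.

Each estimate will equal hits per base, divided by mean copies per carrier genome, divided by the panel's mean hits per base. Lineages missing from any subunit will be set aside and the estimates recalculated. Unresolved differences will be reported in full, with tentative preference for lower, taxonomically reasonable values.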